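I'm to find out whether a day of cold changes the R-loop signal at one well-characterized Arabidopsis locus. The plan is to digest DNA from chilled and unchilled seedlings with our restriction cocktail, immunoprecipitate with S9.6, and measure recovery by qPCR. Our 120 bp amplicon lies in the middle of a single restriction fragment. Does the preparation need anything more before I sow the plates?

Fragmentation would concern me if I were sequencing to measure peak spans, because restriction digestion puts most peak edges at cut sites. For that job I'd use mung bean nuclease and sonication, avoiding S1 at the same dose, which reproduces Arabidopsis restriction-based maps much less well.

But my amplicon reports recovery of the same fragment in both treatments, so peak edges never enter the measurement. I'll keep the restriction cocktail, include the usual RNase H controls, and compare percent input between chilled and unchilled seedlings.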